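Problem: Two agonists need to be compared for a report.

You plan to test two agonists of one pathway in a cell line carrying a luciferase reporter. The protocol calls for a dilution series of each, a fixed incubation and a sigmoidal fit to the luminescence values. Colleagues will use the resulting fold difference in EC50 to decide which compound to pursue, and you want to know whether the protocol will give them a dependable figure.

Measure full dose-response curves at two times, one early and one late. Luciferase accumulates, and a ratio taken at one endpoint may be valid only there. Repeating that endpoint improves precision but cannot expose the dependence. Include the second time whenever it is cheap, even for compounds with similar potencies or binding modes.

Checking the ratio

1. Pick well-separated times, such as 8 and 24 hours.
2. Widen the dilution range to allow for a 100-fold change in EC50, and verify both plateaus at each time.
3. Perform three independent experiments.
4. Calculate R = EC50_B / EC50_A for each time and experiment, and test across experiments whether log R changes.

Following up a change

1. List each ratio beside its readout time.
2. Add a later reading to learn whether the ratio is settling.
3. Compare onset. One option is to track an upstream marker over 0.5–6 hours at each compound's EC80. Record the readout time from which that EC80 came.

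Interpreting a change

Shifts can be large. In THP-1 interferon reporter cells, the STING agonist diABZI-3 outperforms SR-717 by a margin roughly 70 times greater at 24 hours than at 8. That figure belongs to that pair in those cells and cannot be used to adjust yours.

Of the candidate explanations, slower onset has the best claim to a share, with STING phosphorylation peaking about an hour later for diABZI-3 at equally effective doses, while prolonged exposure or signaling remains a possible addition. For the delay itself, a partly inhibited STING assembly and sluggish uptake or binding at low concentration are both plausible. Doses matched for effect can be far apart in concentration, so do not assign a lag to binding mode on timing alone.

Deciding what to report

Use a single ratio if you have shown equilibrium, or if it holds within error over a stated window. If only one endpoint is possible, say that the comparison rests on that time. Otherwise, give your colleagues both ratios, each with its hour.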